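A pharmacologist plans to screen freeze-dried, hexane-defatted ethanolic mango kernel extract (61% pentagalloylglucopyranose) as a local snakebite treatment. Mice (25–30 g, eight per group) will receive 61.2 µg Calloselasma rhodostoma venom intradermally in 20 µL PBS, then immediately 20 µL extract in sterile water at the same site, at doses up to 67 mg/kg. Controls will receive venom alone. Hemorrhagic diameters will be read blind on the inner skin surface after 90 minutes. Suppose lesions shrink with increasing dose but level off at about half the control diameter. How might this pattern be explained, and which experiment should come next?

The top dose puts about 1.8 mg of extract into 20 µL, roughly 90 mg/mL, giving nearly twenty times more pentagalloylglucose than venom by mass. A simple shortage of inhibitor is therefore unlikely. Access matters more: hemorrhagic metalloproteinases bind and damage capillaries within minutes, while tannin arrives second, binds dermal proteins and probably spreads poorly. Additional extract cannot reverse damage or neutralize venom it never meets.

Treated skin also receives a second puncture, twice the volume and hypotonic water, none of which cancels against venom alone. These could dilute or spread the venom and shift the plateau. However, they are identical across extract doses, so they cannot explain progressive shrinkage, and 20 µL of water should cause little bleeding. Ethanol and hexane should be largely gone after drying.

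Could the extract itself produce the remaining lesion? Concentrated tannin can irritate and stain tissue, but diameters do not simply add. A small central injury would lie within the venom lesion, so the extract would need to produce a hemorrhagic patch about half the control diameter by itself. That is unlikely within 90 minutes for an astringent that precipitates proteins and tends to limit bleeding. Increasing injury would also tend to turn the curve upward at high doses.

The likeliest reading is real but incomplete protection, about a 75% reduction in area, with the remainder caused by venom acting before the extract reaches it. The next experiment should compare venom preincubated with extract for about 30 minutes against sequential injection, at plateau doses and matched volumes, including venom plus water and PBS plus extract. Loss of the lesion with preincubation would support limited access or timing, and delayed dosing should then test practical usefulness. Persistence, with clean extract-only sites, would indicate hemorrhagic activity that the extract inhibits poorly.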